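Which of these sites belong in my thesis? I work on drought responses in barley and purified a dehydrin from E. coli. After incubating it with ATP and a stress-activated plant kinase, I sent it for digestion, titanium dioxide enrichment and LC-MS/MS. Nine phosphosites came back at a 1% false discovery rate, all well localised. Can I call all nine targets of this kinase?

Not yet. Bacterially made protein can yield phosphosites without added kinase, sometimes about half the list, and scores cannot reveal a phosphate's origin. Incubate one dehydrin batch with ATP, with and without kinase, at least three times each, because background comes and goes between runs. Digest, enrich and measure everything identically, injecting controls first. Extract each phosphopeptide's peak area in every run and normalise to β-casein spiked before digestion. Claim only sites that rise reproducibly above the controls. Laboratories report mixed experience with this background, so check how much your batch has.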